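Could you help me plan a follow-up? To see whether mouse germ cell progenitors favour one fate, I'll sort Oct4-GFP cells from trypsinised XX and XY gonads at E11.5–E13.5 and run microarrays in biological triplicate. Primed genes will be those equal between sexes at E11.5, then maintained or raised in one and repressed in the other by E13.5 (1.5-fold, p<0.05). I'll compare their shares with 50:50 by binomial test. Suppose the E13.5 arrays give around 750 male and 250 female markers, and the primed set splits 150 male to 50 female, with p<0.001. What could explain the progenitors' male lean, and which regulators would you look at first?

Before choosing regulators, it's worth tracing what else could produce that split, starting with the handling. Warm trypsin strips surface proteins and, along with sorting and waiting, induces stress transcripts. Oct4-GFP also ties your gate to a gene that declines as XX cells enter meiosis, so a tight gate could miss the most advanced female cells. These effects could shift some genes, but both sexes get the same treatment and GFP persists after transcription falls. With a generous gate, I doubt they would create a threefold difference.

The larger problem is the 50:50 expectation. Your primed genes are essentially drawn from the genes that distinguish the sexes at E13.5, and that pool is already 75% male. If the progenitors had no preference, 200 genes drawn from it should split 150 male to 50 female, exactly as you suppose. Put another way, 20% of male markers are primed (150/750), and so are 20% of female markers (50/250). The remaining markers split 600 to 200, the same ratio again. List size therefore accounts for the entire lean, and the small p-value only rejects an even split that you had no reason to expect.

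These numbers would give you no evidence of preferential male priming, so I wouldn't pursue any regulators on that basis. Compare primed and unprimed markers by sex with Fisher's exact test, or use a binomial expectation of 0.75. Here you would get an odds ratio of 1 and p of about 1. Report that both programmes are primed in equal proportion, with three times as many male markers detected at E13.5. For the follow-up, I'd first check whether that marker imbalance survives changes in threshold, normalisation and GFP gate, then ask whether it reflects the different timing of male mitotic arrest and female meiotic entry.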